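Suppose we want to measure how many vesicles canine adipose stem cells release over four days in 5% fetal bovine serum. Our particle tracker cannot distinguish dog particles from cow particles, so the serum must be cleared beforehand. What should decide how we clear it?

The count is serum background plus cellular output, so depletion must lower the first while sparing the second. A 100 kDa membrane retains most protein along with particles, and human adipose cells grow poorly in the filtrate, I suspect for want of growth factors. Precipitation clears comparably while preserving their growth. Hence, bring serum to 10% polyethylene glycol 6000, leave overnight at 4°C, spin at 1,500 × g for 30 minutes and use the sterile-filtered supernatant at 5%. Adopt it if canine cell counts and a polymer-only control are satisfactory, and otherwise ultracentrifuge diluted serum.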